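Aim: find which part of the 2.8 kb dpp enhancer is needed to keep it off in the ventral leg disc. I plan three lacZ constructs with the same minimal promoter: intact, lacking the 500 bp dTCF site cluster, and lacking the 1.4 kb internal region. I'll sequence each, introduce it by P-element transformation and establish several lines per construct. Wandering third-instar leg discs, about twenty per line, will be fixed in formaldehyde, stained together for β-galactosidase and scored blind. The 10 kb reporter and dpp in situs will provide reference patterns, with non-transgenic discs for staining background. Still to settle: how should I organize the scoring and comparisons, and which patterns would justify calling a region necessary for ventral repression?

Your main source of variation will be insertion site, since neighbouring chromatin or enhancers can alter a P-element reporter. Several independent lines deal with this well. If, as a rough guess, one insertion in ten gave misleading ventral staining, three out of three would do so about once in a thousand. Twenty discs characterize a line, but the line is your unit of comparison.

Staining saturation could matter more for scoring. If dorsal signal plateaus while weak ventral signal keeps developing, even the intact reporter can look derepressed. Normal dpp has some weak ventral expression, so use your reference patterns to set the baseline and stop development, or set exposure, before the dorsal stripe saturates.

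A deletion may also remove activating sequences, particularly when it takes half the enhancer. Retained dorsal staining is your check on that, and a silent construct says nothing about repression.

I would orient each disc, score dorsal and anterior ventral staining separately, and record ventral extent and the ventral-to-dorsal ratio. Summarize each line, ideally four or five per construct, then compare each deletion with the intact 2.8 kb lines, once those match the reference pattern. Call a region necessary when its removal gives increased ventral staining across independent lines while dorsal expression persists. If both deletions do this and the larger contains the cluster, the 500 bp is the simplest explanation. If only the larger does, other or redundant sequences within it are implicated. Point mutations would then distinguish the dTCF sites from neighbouring sequence or altered spacing.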